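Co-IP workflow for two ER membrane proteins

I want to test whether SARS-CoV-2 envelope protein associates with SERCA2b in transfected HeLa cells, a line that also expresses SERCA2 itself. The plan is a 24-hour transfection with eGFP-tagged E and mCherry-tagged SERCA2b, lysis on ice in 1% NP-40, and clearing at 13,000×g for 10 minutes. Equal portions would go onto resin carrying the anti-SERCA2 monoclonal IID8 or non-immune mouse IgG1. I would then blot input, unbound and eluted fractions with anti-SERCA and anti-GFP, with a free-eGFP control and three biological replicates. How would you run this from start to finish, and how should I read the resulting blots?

Let's start with what differs between our lanes. IID8 captures both native and tagged SERCA2, so could E be binding only the added pump? That would require mCherry or overexpression to create the association. Monomeric mCherry has little affinity for eGFP, and our question concerns transfected cells anyway. An E-only transfection would extend the claim to endogenous SERCA2.

Next, free eGFP is soluble, whereas E sits in membranes, so trapped membrane wouldn't cancel between them. However, 1% NP-40 solubilises ER well, making substantial carryover unlikely. We can check by reprobing for an unrelated ER membrane protein.

So we can run this as planned. We lyse for 30 minutes on ice in buffered 150 mM NaCl with NP-40 and protease inhibitors, clear, save 5% as input, and split equally between resins carrying matched, preferably crosslinked, antibody. We rotate for two to four hours at 4°C, keep the unbound fraction, and wash four times with detergent present. We elute in SDS buffer at 37°C, because boiling aggregates SERCA, and run a gradient gel. We expect native SERCA near 110 kDa, tagged SERCA near 140, E–eGFP near 36 and eGFP near 27. Both SERCA bands should be enriched in the IID8 eluate and reduced in the unbound fraction. E–eGFP in that eluate, with little on IgG and no free eGFP recovered, supports association, though not necessarily direct contact. Most E may remain unbound. If SERCA is captured without E, we conclude only that no association survived these conditions.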